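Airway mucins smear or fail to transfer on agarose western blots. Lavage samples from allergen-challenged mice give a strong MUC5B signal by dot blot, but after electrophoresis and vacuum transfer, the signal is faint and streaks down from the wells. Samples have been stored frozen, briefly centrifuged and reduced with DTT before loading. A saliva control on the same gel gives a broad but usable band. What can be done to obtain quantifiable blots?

The likeliest problem is incompletely solubilized mucus, which pellets during the spin or sticks in the wells. The usable saliva band suggests that the gel, transfer and antibody are working.

1. Stop spinning untreated lavage. Dot blot equivalent amounts of whole sample, supernatant and solubilized pellet to locate the loss.
2. Disperse whole lavage in 6 M guanidinium chloride with protease inhibitors, rotating overnight at 4°C. Dialyze into 6 M urea, since guanidinium precipitates SDS. Avoid sonication.
3. Reduce with fresh 10 to 20 mM DTT at pH 8 for one to two hours at 37°C, then alkylate with a 2.5-fold excess of iodoacetamide in the dark.
4. Run a twofold dilution series on 0.8% agarose with 0.1% SDS. Improvement with dilution indicates overloading. If stringiness persists, treat a fresh aliquot with nuclease before denaturing.
5. Soak the gel in 10 mM DTT in 4× SSC for 20 minutes, then vacuum transfer for about two hours at 45 to 50 mbar.

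Broad bands are normal, so integrate the whole band within the linear range, loading equal lavage volumes and a pooled reference on every gel.

If signal stays faint, compare reduced and unreduced dots, because reduction destroys some epitopes. In that case, change antibody or quantify by serial dilution dot blot of unreduced samples.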